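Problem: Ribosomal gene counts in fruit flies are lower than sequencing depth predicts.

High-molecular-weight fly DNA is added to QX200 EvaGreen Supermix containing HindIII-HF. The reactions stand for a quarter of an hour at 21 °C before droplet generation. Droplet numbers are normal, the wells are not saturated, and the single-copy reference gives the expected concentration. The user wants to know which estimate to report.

The telling detail is that the reactions stayed at 21 °C until they were partitioned. HindIII-HF can leave genomic DNA almost whole in this mix at that temperature. Neighboring ribosomal genes then travel into one droplet and are scored once, while the single-copy reference looks normal. Cutting after partitioning cannot redistribute them.

To diagnose this, first check that the repeat unit has a HindIII site and that neither amplicon does. Set up a pair of 22 µL supermix reactions with 5.5 U of enzyme and roughly 140 ng of DNA apiece. Incubate for 15 minutes, one at 21 °C and one at 37 °C. Compare them by electrophoresis with uncut DNA and a standard-buffer digest.

If only the warmed lane smears like the digest, add 15 minutes at 37 °C before generating droplets. If both resist cutting, use another enzyme or dilute a separate digest into the mix. Report the new count once it matches predigested DNA and warmed blanks show no extra positives. This behavior is not widely characterized, so retest whenever you change supermix formulations.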